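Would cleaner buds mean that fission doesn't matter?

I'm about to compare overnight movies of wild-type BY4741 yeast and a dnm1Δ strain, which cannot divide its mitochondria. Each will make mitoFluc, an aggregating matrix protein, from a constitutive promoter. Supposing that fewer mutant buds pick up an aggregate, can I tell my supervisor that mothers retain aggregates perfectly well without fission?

Not yet. Look at mitochondrial shape with a marker first. In BY4741, dnm1Δ leaves mitoFluc aggregates mainly in mitochondrial nets, and fewer buds inherit them. Cells that also lack the fusion gene FZO1 stay tubular and pass aggregates on more often than wild type, although neither mutant can divide its mitochondria. That contrast leaves open whether nets mask a defect or deleting FZO1 creates one. If you see nets, add dnm1Δ fzo1Δ, show your supervisor both mutants, and present the double mutant's defect as the result of losing fission and fusion together.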